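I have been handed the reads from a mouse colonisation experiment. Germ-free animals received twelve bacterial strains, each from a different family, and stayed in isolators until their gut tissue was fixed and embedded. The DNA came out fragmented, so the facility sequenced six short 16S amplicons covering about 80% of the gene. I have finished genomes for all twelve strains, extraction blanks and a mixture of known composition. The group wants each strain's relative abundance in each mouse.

Twelve known strains from twelve families make a small, widely spaced set of candidates. That settles how specific I can be.

I would worry about naming exact sequences if I were searching unclustered Greengenes for unknown organisms. There, near-identical entries often differ only in the stretches that the reads miss, and even six regions leave roughly 60% of entries without a unique identity. These mice contain no such crowd. Different families differ at many positions across the variable regions, so I can match reads to the inoculum and report strains in the ordinary way. A lookalike in a public database is irrelevant if it never entered the isolator.

First, I will extract the 16S copies from the twelve genomes and label each with its strain. Copies that vary within a genome will all count towards that strain.

Second, I will predict the six products, allowing about two mismatches per primer, and retain the sequenced bases without the primers. This gives me the reference and shows whether any strain is expected to drop out of a region.

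Third, I will quality-filter the reads, assign them to regions by primer and match them to those products. I will inspect the blanks and any abundant unmatched reads for contamination.

Fourth, I will fit a single abundance vector per mouse across all six regions by maximum likelihood. Since the group wants organism proportions, I will divide each strain's gene abundance by its 16S copy number and renormalise.

Finally, I will put the known mixture through the same steps, checking precision, recall and how closely the estimated proportions follow the input.

The result will be a table with twelve strain columns and one row per mouse. I have no reason to merge strains into unresolved groups or to discount the number I expect to identify.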